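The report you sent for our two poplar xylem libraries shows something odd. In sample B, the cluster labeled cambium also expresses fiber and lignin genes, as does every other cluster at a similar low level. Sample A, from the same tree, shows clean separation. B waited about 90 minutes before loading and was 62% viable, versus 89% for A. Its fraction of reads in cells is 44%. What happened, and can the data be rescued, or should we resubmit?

This looks like ambient RNA. Cells in B probably broke during the wait, releasing abundant fiber and lignin transcripts into every droplet. That fits the uniform background, low viability and 44% reads in cells (above 70% is typical of a good run). Doublets would affect only some cells.

B is probably usable as supporting data, so I'd spend a day on rescue first:

- Confirm that the same genes dominate empty droplets in the raw matrix.
- Run CellBender on each raw matrix separately, starting at a false positive rate of 0.01. Alternatively, use SoupX with fiber secondary wall genes to estimate contamination. Lignin genes are less suitable because rays can express them.
- Filter damaged cells and doublets, then recluster B alone, since integration can hide the problem.
- Check that cambium loses the fiber signal, fibers retain it and markers agree with A.

Resubmit if the background persists, populations are missing, or you need B for differential expression or cell proportions. Correction cannot restore dead cells or undo stress responses.

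For a repeat, aim for over 80% viability, wash gently just before loading and load within about 30 minutes. Use a second tree if you can, since that also gives you a biological replicate.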